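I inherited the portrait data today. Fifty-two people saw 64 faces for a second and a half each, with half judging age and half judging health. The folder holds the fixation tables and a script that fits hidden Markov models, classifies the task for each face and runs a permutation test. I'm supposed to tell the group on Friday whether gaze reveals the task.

A quick answer would treat one run's p-value as settled, when it partly reflects where the fitting randomly started. Even pooling 64 faces could leave the verdict hanging on the seed, and the permutations are blind to this because they only relabel finished fits. I'll list ten seeds first, then redo everything under each, from fitting through 2,000 shuffles of participants' labels. If shuffled accuracy lands well above 50%, I'll look for leakage. Friday's slide will show all ten accuracies, chance levels and p-values, and I'll say "fragile" if the verdicts disagree.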